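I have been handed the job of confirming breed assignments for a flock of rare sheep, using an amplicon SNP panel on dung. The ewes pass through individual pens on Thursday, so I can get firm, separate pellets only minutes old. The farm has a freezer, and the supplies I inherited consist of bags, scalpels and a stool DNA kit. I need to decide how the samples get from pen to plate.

I must shake each pellet in lysis buffer right at the pen. That takes the sheep cells off the surface, whereas bagging, freezing and shaving later could lose most of my loci. I will prefill wide tubes with the kit's starting volume, agitate each pellet without crumbling it, and throw the pellet away. A passive soak won't do. Only the liquid gets frozen, promptly at −20°C, and I will extract it within the month. I can't assume this carries over to sheep, so I will check call rates and duplicate agreement on a few ewes first.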